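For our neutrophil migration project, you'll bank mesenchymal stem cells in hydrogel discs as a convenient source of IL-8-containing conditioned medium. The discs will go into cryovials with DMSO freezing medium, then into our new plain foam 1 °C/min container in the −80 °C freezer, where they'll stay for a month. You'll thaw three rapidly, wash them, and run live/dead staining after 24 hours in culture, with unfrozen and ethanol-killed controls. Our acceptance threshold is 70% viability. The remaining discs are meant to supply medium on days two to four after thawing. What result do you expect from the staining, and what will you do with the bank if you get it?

I start with the DMSO, which has to diffuse through the gel to reach the cells. For discs around a millimetre thick, that takes minutes to tens of minutes, so normal equilibration should do. The foam container needs no isopropanol to give its rated cooling, and a month at −80 °C should cost relatively little viability. After thawing, DMSO leaves as readily as it entered, so washing and a day in culture before changing the medium should leave too little to trouble neutrophils.

Staining at 24 hours catches much of the delayed apoptosis, and the controls show whether both dyes work in the gel. Dead cells cannot simply float away as they would from a monolayer, although any that disintegrate will drop out of the count and flatter the percentage. My guess, without knowing the gel or its thickness, is 70 to 85% live, somewhat below the unfrozen discs, with essentially none alive after ethanol.

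What I actually take from these discs, though, is medium. The survivors must make IL-8 on days two to four, and it must get out of the gel. The stain reports only esterase activity and intact membranes. Recently thawed cells can secrete differently, and because IL-8 is stress responsive, its output could rise or fall. It is small enough to cross most hydrogels, but it is also positively charged, so an anionic gel could retain some. Dying cells release other attractants too, including mitochondrial formyl peptides. Much of that should leave with the first day's medium, but migration alone would not prove that IL-8 was present.

So I expect a pass, but releasing the bank on that basis leaves a real risk of using medium with the wrong IL-8 dose. I will keep the bank frozen, thaw three more discs, and measure IL-8 by ELISA in their medium on days two to four, alongside unfrozen discs. I will release the rest if the concentration stays in the range our migration assay needs.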